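Dear student,

Beads carrying a short stretch of DNA come out of a cell extract laden with proteins that have no preference for its sequence. Even the factor being sought sticks a little to control beads whose binding site is mutated. Biochemists therefore pass the extract over one set of beads first, to remove sticky proteins.

Physical chemists meet something similar with pyranine, a dye that gives up a proton under light. Enclosed in tiny neutral lipid vesicles, it reacts more slowly than in open water, probably because it lingers at the membrane. In each case, a supposed bystander offers so much surface that weak attractions can matter.

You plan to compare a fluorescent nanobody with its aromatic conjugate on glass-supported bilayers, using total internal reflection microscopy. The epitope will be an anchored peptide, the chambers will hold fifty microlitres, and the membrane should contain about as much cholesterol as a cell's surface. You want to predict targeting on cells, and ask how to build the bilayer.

Your peptide corresponds to the DNA site, and the surrounding lipid to everything else on the bead. If even a water-loving dye can apparently settle at a membrane, a protein with greasy additions may too. Your microscope would record that as better targeting. Preclearing won't help, because the sticky molecule is the very one you want to study.

Aromatic-conjugated Fabs can bind bare, epitope-free vesicles, encouraged by cholesterol, while hardly touching antigen-negative cells, probably thanks to the glycocalyx. About 3 mol% PEG-lipid in its place restores epitope dependence. I can only suspect that your nanobody and flat bilayer will behave alike.

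To find out, make peptide-free bilayers of 2:2:1 POPC, cholesterol and sphingomyelin with 0–5 mol% DSPE-PEG2000. Confirm that they are continuous, and apply both proteins at your working concentration. Use the least PEG that brings the conjugate to its parent's background. Then add the epitope, starting at one per 250 lipids, and check that it gives a signal which an alanine mutant does not.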